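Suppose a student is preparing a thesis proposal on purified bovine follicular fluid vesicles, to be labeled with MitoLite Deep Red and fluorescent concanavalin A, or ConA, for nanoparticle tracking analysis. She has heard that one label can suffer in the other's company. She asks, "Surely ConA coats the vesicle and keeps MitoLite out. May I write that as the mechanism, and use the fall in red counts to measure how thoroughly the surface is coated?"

The answer to both requests is no. What she can write without qualification is that adding these dyes together to these vesicles leaves few or no MitoLite-positive particles in the tracking measurement, even though the dyes have different targets.

Her explanation is plausible, since bound ConA might hinder MitoLite from entering or staying inside. But it is unproven. Saturation or background from unwashed dye could also conceal faint particles, and a count would look much the same either way. A coating index built on that count might have nothing to do with coating.

Happily, the remedy doesn't wait on the mechanism. Applying MitoLite before ConA retains anywhere from roughly two thirds to virtually all of each dye's positives. The ideal gap is unsettled, though an hour is a sensible opening choice within a two-hour incubation, with no wash between additions.

So her proposal should offer surface blocking as a hypothesis, drop the coating index, and specify MitoLite followed by ConA, with each channel compared against its own single stain.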